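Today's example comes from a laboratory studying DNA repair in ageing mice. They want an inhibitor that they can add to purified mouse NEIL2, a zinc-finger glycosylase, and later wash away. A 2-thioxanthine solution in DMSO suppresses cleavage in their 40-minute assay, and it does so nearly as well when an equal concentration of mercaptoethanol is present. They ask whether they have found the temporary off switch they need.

A quick yes could misidentify the inhibitor and mistake lasting damage for reversible binding. DMSO solutions of this thione can accumulate a disulfide that oxidises zinc-bound cysteines. Expect equimolar thiol to cut the rate by half at most, which may scarcely show after 40 minutes.

So start with the bottle. Look for disulfide by LC-MS, and test fresh reduced compound without DMSO alongside it.

Next, set up 200 µl wells with 5 µM enzyme and 100 µM PAR, the zinc indicator 4-(2-pyridylazo)resorcinol. Use 25 mM HEPES/KOH pH 7.5, 70 mM KCl, 5% glycerol and 8% final DMSO, with no EDTA. Add compound from inhibitory levels up to 10 mM, if it dissolves. Your controls are solvent, compound without protein, the oxygen analogue xanthine, and a known zinc ejector.

Read 500 nm for an hour at room temperature, calibrating with zinc sulfate both with and without compound. Fit zinc per enzyme to A(1 − exp(−kt)). One finger should give A near one.

Now comes the crucial comparison. Measure k with equimolar thiol and, in parallel, with TCEP in fivefold excess over compound. Also try enzyme preincubated for 20 minutes with 7.5 µM duplex carrying an uncleavable abasic analogue, remembering that DNA may actually hasten release.

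Progressive release with flat negative controls suggests oxidation, but chelation and unfolding free zinc too. Use non-reducing mass spectrometry to look for a gain of the thione's mass minus 2 Da, or a 2 Da loss for an internal disulfide. Xanthine should leave activity intact. TCEP rescue alone is insufficient, because with some thiopurines it occurs even in enzymes lacking cysteine.

The evidence for this chemistry covers few enzymes, mostly at high doses, so check that zinc and activity fall together under matched conditions. You have a non-covalent switch only if inhibitory doses release no zinc, the ejector control works, dilution restores activity and the protein's mass is unchanged.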